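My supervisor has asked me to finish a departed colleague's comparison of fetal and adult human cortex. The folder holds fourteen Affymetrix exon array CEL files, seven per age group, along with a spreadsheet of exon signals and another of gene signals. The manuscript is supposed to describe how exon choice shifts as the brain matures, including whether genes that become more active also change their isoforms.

That last question makes me want to know how the spreadsheets were produced. If the exons came from PLIER and the genes from IterPLIER, the gene table will overstate changes relative to the exon table. I would then "discover" that genes activated in adults drop exons while declining genes retain them, purely through oversubtraction.

It is safest to rebuild both tables from the CEL files with RMA, using core probesets for exons and core meta-probesets for genes. After removing undetected and cross-hybridizing exons, and genes not expressed at both ages, I will test log2 exon minus log2 gene between ages. The adult-minus-fetal difference gives me the splicing index.

Two checks come before any writing. I will correlate the index with gene log2 fold change, hoping for roughly zero. I will also tally skipping and inclusion separately in rising and falling genes. Something like nine to one, flipping with direction, would make me suspect the processing. Passing these checks does not prove any single event, so I will request RT-PCR for our featured examples.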